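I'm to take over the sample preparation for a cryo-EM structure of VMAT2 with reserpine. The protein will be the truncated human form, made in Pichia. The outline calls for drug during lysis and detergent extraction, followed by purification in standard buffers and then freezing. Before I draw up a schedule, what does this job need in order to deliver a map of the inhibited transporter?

Above all, it needs another two hours at the end. Extraction with reserpine drives part of this protein into a complex with host cytochrome c oxidase, and that complex comes off the columns with the drug site unoccupied, despite reserpine's reputation for never letting go. It can still bind, even with no membrane to hold a proton gradient. So I'll schedule 100 µM reserpine for 2 hours on ice once purification is done.

The early addition stays, since the oxidase complex is the particle that refines well. Its position on the sizing trace can't establish occupancy or oligomeric state, so I'll identify it with a gel and a mass spectrometry search that includes yeast proteins.

Experience varies from lab to lab, so I also want my own drug-to-protein ratios. I'll run LC-MS on shifted and unshifted material, before and after the incubation, clearing free drug and using a nonbinding mutant as the micelle blank. The final incubation goes into the protocol and stays unless the site proves full without it.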